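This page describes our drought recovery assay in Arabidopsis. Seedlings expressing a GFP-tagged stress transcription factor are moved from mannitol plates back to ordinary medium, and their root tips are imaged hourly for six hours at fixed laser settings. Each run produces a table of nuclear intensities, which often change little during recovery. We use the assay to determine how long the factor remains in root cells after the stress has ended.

The natural first move is to read the factor's lifetime from the intensity curve. However, GFP can keep fluorescing after its partner is degraded, so pair the images with a Western blot.

1. Freeze matching root tips at each imaging time, so that both measurements describe the same tissue.
2. Grind them cold with protease inhibitors. Process a stable fusion too, to help detect extraction damage.
3. Probe about 20 µg per lane with anti-GFP, keeping all sizes from the fusion to 27 kDa. Untagged roots reveal background bands, and a light GFP-only load locates the free tag.
4. Image the GFP-only line as well. Nuclear retention of free GFP is suspected in one fungus and may not apply to roots, but dark cytoplasm does not prove that a fusion is intact.
5. Divide the unsaturated full-length signal by all GFP-specific signal. Trust fluorescence if this stays high. Otherwise, follow the loading-normalized full-length band, using nuclear fractions for nuclear amounts.
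6. Without a blot, record only persistent fluorescence, because the factor could have declined unseen.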